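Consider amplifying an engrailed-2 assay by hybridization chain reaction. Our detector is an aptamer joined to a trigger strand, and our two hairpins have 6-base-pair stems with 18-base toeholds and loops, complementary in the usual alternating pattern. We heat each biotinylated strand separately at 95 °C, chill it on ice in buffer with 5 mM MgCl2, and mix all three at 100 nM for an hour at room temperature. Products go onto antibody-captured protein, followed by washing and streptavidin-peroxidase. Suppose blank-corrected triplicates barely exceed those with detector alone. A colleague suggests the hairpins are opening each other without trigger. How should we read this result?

I first want to know what keeps these hairpins shut. The usual design hides a loop of about 6 bases behind an 18-base-pair stem. Here the proportions are reversed: each 18-base toehold can pair with its partner's large, accessible loop, and only 6 base pairs resist opening. To matter, leakage must consume much of the hairpin within an hour. At 100 nM in magnesium, I'd roughly expect minutes to suffice, giving duplexes and chains without aptamer.

Would the blank correct for that? It removes nonspecific sticking, but aptamer-free products wash out of sample and blank alike. Subtraction cannot restore the lost hairpins, so a clean blank would not reassure me.

I also notice that detector alone already carries biotin. Equimolar mixing supplies only two hairpins per detector on average, so even perfect assembly would give roughly threefold signal. That limits the gain, but doesn't by itself explain almost none.

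I think the colleague is very probably right, and the result reflects failed hairpin design, not scarce engrailed-2. I'd run both hairpins without detector on a native gel, expecting the monomers to disappear into larger species. Then I'd redesign with 18-base-pair stems and 6-base toeholds and loops, and use hairpins in roughly tenfold excess.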